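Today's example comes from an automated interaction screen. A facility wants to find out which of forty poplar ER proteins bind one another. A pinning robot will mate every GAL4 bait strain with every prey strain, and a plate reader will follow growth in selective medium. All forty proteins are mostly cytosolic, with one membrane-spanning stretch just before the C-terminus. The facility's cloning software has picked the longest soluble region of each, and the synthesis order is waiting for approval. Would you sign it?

Look at where that membrane-spanning stretch sits. A lone helix at the C-terminus marks a tail-anchored protein, and the software has discarded all forty anchors. That region can form the binding site or line the partners up, so the robot could faithfully record false negatives across the plate.

You will object that the reporter is in the nucleus. Yet anchored fusions can switch it on selectively, although we do not know how they get there.

So change the order. The main array should carry complete proteins, ending at their own stop codons, with GAL4 domains on the N-terminus, as both baits and preys. Add versions ending just before the helix. Mate intact with intact, intact with trimmed, and trimmed with trimmed, under histidine and adenine selection. Include empty vectors and unrelated anchored ER proteins to catch stickiness.

Where trimming kills a selective signal despite good expression, that signal depends on the anchor region. Evidence for this comes mostly from one family, so pilot a few pairs first, and verify hits by co-immunoprecipitation.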